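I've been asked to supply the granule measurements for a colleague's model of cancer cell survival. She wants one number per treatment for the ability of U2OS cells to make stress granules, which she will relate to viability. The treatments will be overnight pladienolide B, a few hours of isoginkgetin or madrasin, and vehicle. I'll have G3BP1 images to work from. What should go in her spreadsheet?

Ordinarily I'd count spots in drug versus vehicle, but that would give her misleading numbers. Isoginkgetin and prolonged pladienolide B nearly abolish granule formation, which resting cells won't show, while madrasin makes puncta that aren't canonical granules. So I need every treatment, vehicle included, with and without 0.25 mM arsenite for the last 30 min. I'll classify drug-only puncta by weighing eIF3b, eIF4B and RPS6 staining together with separate cycloheximide and ISRIB tests, against arsenite controls. She'll get granule area per cell under arsenite, relative to vehicle, with noncanonical puncta flagged separately.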